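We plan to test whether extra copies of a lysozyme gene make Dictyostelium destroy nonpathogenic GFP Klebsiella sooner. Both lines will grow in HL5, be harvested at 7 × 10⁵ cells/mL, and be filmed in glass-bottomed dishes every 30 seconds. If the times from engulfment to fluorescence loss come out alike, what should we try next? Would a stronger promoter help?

Before recloning, consider that you are asking for an improvement on something already very quick. When a reference performs near the limit of an assay, better performers have almost nowhere to go, and they score much the same.

At your harvest density, wild-type amoebae extinguish Klebsiella in 3–5 minutes, only six to ten frames. You could dismiss a useful lysozyme, and a stronger promoter would face the same limit.

Slow the control first. Growth to 2–5 × 10⁶ cells/mL can stretch its half-life to about 17 minutes without obviously harming uptake, though the mechanism is unknown. Try control cells at 0.7, 2, 3.5 and 5 × 10⁶/mL, and pick the lowest density giving a median of 15–20 minutes with normal movement and feeding. Then repeat the comparison with both lines closely matched at that density.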